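How can truly ancient DNA fail a test of authenticity? Its age shows in uracils, formed by chemical decay. Enzymes added to eliminate uracil-containing library by-products attack these as well, and can wipe out the signal at one end of the reads despite normal yields. An absence can thus be created by the preparation itself.

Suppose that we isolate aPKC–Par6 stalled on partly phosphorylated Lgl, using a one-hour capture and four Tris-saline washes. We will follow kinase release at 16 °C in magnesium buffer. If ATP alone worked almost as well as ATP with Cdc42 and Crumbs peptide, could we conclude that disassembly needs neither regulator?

Again, a step aimed at unwanted material may also remove something informative, although here by dissociation.

| Ancient DNA | Kinase complex |
|---|---|
| Enzyme cleanup | Washing |
| Native uracils lost | Bound ADP probably lost |
| Yield looks normal | Proteins stay together |

An emptied kinase can accept ATP without waiting for ADP to leave, so unassisted release is exaggerated and regulation is overlooked.

The conclusion is therefore unsafe until the ADP has been replaced. Before dismissing the regulators or hunting for lost partners, preload beads with 10 µM ADP and 10 mM MgCl₂, then add 100 µM ATP with or without regulators, with no wash between. Expect adequately loaded complex to resist ATP alone, but to come apart within 15 minutes when both regulators accompany it.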